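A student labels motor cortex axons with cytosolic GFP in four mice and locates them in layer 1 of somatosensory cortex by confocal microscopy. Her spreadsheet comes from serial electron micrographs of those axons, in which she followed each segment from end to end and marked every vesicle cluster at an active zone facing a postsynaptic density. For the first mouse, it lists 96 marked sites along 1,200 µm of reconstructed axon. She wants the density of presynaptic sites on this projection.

**Question 1. When does a count along an axon need correcting before it can stand for presynaptic sites, and is this such a count?**

Correction is needed when the objects counted are swellings in a fluorescent fill. Some swellings contain only mitochondria or are empty thickenings, while some synapses lie between swellings. Density is then p × N / (s × L), where N is the swelling count, L is length, p is the fraction of swellings that are synaptic and s is the fraction of sites detected optically. Those fractions differ between labs and should be checked in the preparation at hand.

Here, fluorescence served only to find the axons. Every site was identified by its ultrastructure, so an empty swelling earned no mark. She examined each segment throughout, so shaft synapses were included. Dividing count by length is right.

**Question 2. How should she calculate and report the density?**

She first sums the sites and the reconstructed lengths within each mouse, using the same segments for both totals. She then divides. The first mouse gives 96 / 1,200 = 0.08 sites per µm, or 8 per 100 µm.

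She repeats this for the other three mice and reports all four values, their mean and their spread. Axons from one animal are not independent replicates of the projection, so her uncertainty should reflect variation between mice. Her methods should state the criteria for a synapse and that lengths were measured in fixed tissue.

**Question 3. A classmate suggests lowering the result to allow for swellings that lack synapses. Should she?**

No. Those swellings never entered her total, so the adjustment would discard real sites and bias the density downward. She should report the value as calculated, describing it as presynaptic site density on motor cortex axons in layer 1 of somatosensory cortex.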